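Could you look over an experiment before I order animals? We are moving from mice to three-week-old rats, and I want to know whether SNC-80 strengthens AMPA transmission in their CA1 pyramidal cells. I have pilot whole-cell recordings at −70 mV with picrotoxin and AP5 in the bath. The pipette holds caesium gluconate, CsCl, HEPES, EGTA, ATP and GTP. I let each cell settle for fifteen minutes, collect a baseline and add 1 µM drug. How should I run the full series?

Letting cells settle is customary, but it can hide polyamine washout, which enlarges EPSCs and occludes potentiation. Add 100 µM spermine to your internal, even at −70 mV. δ agonists and tianeptine apparently relieve postsynaptic polyamine block independently of GABA-A disinhibition, so that block must survive dialysis.

Findings vary between labs and come mostly from mice. Interleave rat cells with and without spermine, recording from break-in, and compare their early growth and drug responses. If you add µ agonists, whose direct action is disputed, test with and without picrotoxin.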